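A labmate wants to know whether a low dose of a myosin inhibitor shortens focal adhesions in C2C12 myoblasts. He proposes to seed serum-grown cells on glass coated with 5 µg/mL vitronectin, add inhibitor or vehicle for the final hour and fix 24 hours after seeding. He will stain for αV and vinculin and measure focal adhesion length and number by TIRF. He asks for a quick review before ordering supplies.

The coating and schedule suit the measurement. A one-day culture on vitronectin would be a concern if he were looking for large αVβ5 networks. Those can be expected by about ten days on that surface, and a short experiment risks missing them. For that purpose I would recommend fibrillar collagen I, fixation at 72 hours and outlines based on αV and stonin1.

He is measuring only focal adhesions, though, and these myoblasts already have them after a day on vitronectin. Whether networks would develop later has no bearing on his length measurements or counts. Moving to collagen would mean extra preparation and a different substrate, with no benefit to his question.

His stains are appropriate as well. Vinculin marks focal adhesions and is absent from networks, so it selects the structures he wants. He should image both groups with identical settings and apply the same threshold to each.

I recommend that he order the vitronectin and run the experiment at 24 hours as written.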